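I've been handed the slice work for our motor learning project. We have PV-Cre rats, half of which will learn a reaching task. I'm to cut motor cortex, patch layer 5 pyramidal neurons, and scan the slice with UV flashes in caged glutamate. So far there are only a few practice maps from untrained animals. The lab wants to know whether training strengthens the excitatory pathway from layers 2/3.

My first thought is to subtract the untrained map from the trained one. But a connection only appears if its presynaptic cell spikes, and my flash will also hit parvalbumin (PV) interneurons, which fire earlier and can prevent that. If training changes their recruitment, I could mistake it for synaptic strengthening. Holding at chloride reversal won't restore missing spikes. GABA-B antagonists miss the fast inhibition, and GABA-A antagonists would give me epileptiform slices. I need the PV cells quiet just around the flash.

1. I'll inject Cre-dependent eNpHR3.0 into both groups 2–4 weeks before recording. With only 0.5–1 mm of spread, I must check coverage in every slice.
2. I'll use room-temperature ACSF with calcium and magnesium at 2 mM each, 100 µM MNI-glutamate and 50 µM D-AP5, and hold near −60 mV with cesium gluconate.
3. My starting pulses will be 355 nm, 50 mW and 0.3–0.8 ms, delivered every 5 seconds in pseudorandom order at 100 µm spacing.
4. Full-field 593 nm light will come on 7 ms ahead of each pulse and stay on for 60 ms afterward. The crucial calibration is that it abolishes evoked spikes in labeled cells recorded cell-attached.
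5. Every neuron gets a map with yellow light and one without.
6. I'll sum EPSCs with onsets of 3–25 ms, dropping earlier direct responses, and take away spontaneous rate × mean amplitude × 22 ms.
7. I'll check at −5 mV that IPSCs starting at 2–10 ms diminish. EPSC rates staying elevated much beyond 10 ms would warn me of polysynaptic recruitment.

I'll judge training from the silenced maps and list each layer's silenced-to-control ratio per group. Any spike counts for normalization need matching illumination. The evidence is slim and comes from mouse sensory cortex, so I can't borrow a correction factor. Uninfected PV cells, other interneurons and cut axons mean I'll still underestimate the input.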